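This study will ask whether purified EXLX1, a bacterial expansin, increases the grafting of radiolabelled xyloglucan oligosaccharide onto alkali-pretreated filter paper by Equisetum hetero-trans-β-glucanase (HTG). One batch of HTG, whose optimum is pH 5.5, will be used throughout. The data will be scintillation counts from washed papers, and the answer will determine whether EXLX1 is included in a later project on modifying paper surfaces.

The optimum of pH 5.5 is the very condition at which EXLX1 has no significant effect on this enzyme. Its stimulation of grafting in vitro is greatest at 4.5 and moderate at 6–6.8. An analysis confined to the optimum would therefore wrongly exclude it, so pH will be a factor from the outset.

**Design.** We will cross pH 4.5, 5.5, 6.0 and 6.8 with the presence or absence of 0.013 mg/mL EXLX1. Triplicates give 24 reactions, accompanied by inactivated-HTG blanks at each pH. Mock mixtures will establish the actual pH, and preliminary time courses will fix an enzyme dose and duration within the linear range for every condition.

**Measurement.** Each 20 mg paper will receive 20 µL of phosphate-buffered saline with or without 0.4 µg EXLX1. Reactions will start with 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate, adjusted to reach the assigned pH. After up to 24 hours at 22°C, formic acid will stop them. Papers will be washed in 6 M NaOH for 12 hours at 20°C and then one hour at 100°C, with alkali-resistant vessels and face protection. They will be rinsed under running water overnight, dried and counted.

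**Calculation.** For each pH, E will be the mean blank-corrected count with expansin and C the corresponding mean without it. We will present E − C and E/C with confidence intervals. The difference shows how much extra product forms, which matters because a small C inflates the ratio. Controls will never be pooled across pH values.

**Decision.** A negligible gain at 5.5 is expected and will not count against EXLX1. The surface project will include it at whichever pH combines a clear gain over the matched control with the most total product.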